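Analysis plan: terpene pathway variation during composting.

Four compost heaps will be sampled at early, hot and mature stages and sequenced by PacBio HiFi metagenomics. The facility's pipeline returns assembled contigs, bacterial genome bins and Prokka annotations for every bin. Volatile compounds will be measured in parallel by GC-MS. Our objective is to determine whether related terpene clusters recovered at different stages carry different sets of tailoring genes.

Each bin will enter antiSMASH as unannotated nucleotide FASTA, with `--taxon bacteria --genefinding-tool prodigal --cb-knownclusters`. The facility's annotations will supply only locus tags, joined later by coordinates and strand. This is because Prokka ordinarily rejects coding sequences overlapping any predicted RNA, including doubtful antisense tRNAs, and antiSMASH leaves annotated records unrepaired. The resulting gaps could mimic differences between stages.

Genes will be matched by protein similarity and order. Absences will require tblastn confirmation, and positions beyond contig ends will remain unresolved. Because the omission rate is unknown, we will record disagreements between the two gene sets.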